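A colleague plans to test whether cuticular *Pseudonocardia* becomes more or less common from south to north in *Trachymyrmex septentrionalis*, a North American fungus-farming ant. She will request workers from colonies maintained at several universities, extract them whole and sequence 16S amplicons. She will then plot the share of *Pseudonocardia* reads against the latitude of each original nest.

The source of the workers is the main weakness, because a trend could reflect their time in different laboratories. Captive fungus farmers in Panama can carry cuticular Actinobacteria absent from wild workers. Whole extracts add a second ambiguity, as nearly identical *Pseudonocardia* occupy the guts of some Panamanian species and the chest plates of others. How far north those patterns extend remains open, which calls for the same care here.

She should ask for foragers and newly emerged workers preserved at wild nests. Chest plates and guts should be dissected, extracted separately and sequenced with blanks, with no culture step.

If she wants to use the university colonies, she must first compare a few with field-preserved workers from those same colonies, sequencing plates, remaining cuticle and guts separately. Agreement in *Pseudonocardia* sequence, location and rough relative abundance would justify using those colonies for presence and location. Her question concerns abundance along a natural gradient, however, so she should build the plot from field-collected plates.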